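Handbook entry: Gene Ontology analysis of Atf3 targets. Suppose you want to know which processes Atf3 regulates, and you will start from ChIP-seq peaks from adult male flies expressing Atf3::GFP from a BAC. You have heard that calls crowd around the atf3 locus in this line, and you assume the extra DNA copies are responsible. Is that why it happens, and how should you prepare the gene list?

1. Count the calls within the BAC's full coordinates. Expect roughly a quarter of the total, even after subtracting input and a BAC-free control.
2. Set them aside, or the clone's genes will enter your list on doubtful evidence. Extra copies probably magnify small differences between ChIP and input, though the transgene's chromatin may instead be pulled down more efficiently.
3. Because some sites may be real, restore those with further support, such as a motif derived from peaks outside the clone.
4. Record what you dropped and kept, then run the enrichment on genes assigned from the revised peaks.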